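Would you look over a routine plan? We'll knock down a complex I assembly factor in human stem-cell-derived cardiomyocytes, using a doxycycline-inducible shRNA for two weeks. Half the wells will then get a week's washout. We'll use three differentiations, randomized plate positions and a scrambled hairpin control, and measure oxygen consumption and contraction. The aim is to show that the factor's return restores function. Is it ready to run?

Your washout changes two things at once, the amount of protein and the presence of the inducer. Cells with spare capacity can absorb an inducer's side effects, while depleted cells may have no reserve left. In that case only depleted cells benefit from its removal, and subtracting the control response corrects nothing.

Doxycycline slows mitochondrial ribosomes, which make several subunits of the complex you are disrupting. Some of the rebound could therefore be relief from the drug, wrongly assigned to the assembly factor. This may happen in frataxin knockdown mice, although laboratories don't all find the same thing. For your cells it is a suspicion that needs testing.

Before running, add an arm in which the protein returns and doxycycline stays. Recode its cDNA so that the hairpin misses it, and titrate delivery by immunoblot to roughly the level in uninduced cells. After the two weeks, assign wells at random to that construct or empty vector, both at the original drug concentration. Keep washout as a comparison, and measure protein and function together, including early after the change.

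If washout restores function before the protein returns, suspect the drug, and test it directly on cells depleted by siRNA. Base your claim about the factor on whether the resistant construct outperforms empty vector in doxycycline.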